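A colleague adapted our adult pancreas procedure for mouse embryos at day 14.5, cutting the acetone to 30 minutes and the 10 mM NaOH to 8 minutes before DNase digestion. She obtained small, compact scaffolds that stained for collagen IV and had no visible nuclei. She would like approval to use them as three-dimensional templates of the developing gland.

I would remake them. Their compactness suggests collapse, which embryonic matrix suffers even under gentle extraction, and retaining collagen does not establish that its arrangement survived. The matrix needs bracing while cells still hold its shape. Before acetone, agitate fresh glands in freshly made 5 mM EDC, a carbodiimide crosslinker, in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. Rinse well and proceed as before. Since support comes from qualitative imaging, verify open lobules and continuous basement membranes against native glands and her first batch, and recheck cell removal.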